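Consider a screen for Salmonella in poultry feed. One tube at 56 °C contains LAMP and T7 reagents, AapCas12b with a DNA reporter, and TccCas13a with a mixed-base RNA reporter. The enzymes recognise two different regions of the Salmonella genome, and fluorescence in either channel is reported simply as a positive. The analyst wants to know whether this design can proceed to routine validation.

Activated AapCas12b can cut mixed-base RNA reporters and so light its partner's channel. Not every laboratory sees this, and a complete reaction given only the Cas12b target will show whether yours does. It causes wrong calls when the RNA channel stands for something separate, such as another organism.

Here both channels mean Salmonella, and either is sufficient. Any RNA reporter cut by target-activated AapCas12b is in a tube that is already correctly positive. Keep both enzymes and their reporters, and proceed to validation with the usual positive and no-target controls.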